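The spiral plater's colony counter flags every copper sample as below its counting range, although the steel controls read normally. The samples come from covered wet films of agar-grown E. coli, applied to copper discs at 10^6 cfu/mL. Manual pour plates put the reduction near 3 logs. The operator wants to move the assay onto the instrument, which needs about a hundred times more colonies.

Raise the inoculum to 10^8 cfu/mL in 1/500 nutrient broth. Survivors equal density × film volume × 10^(−R), and on copper metal the log reduction R stays roughly level, despite the protection that ion-binding estimates predict. Collect the additional cells from agar, because broth cultures are harder to kill, and preserve the exposure time. Both affect R far more than density does. This behavior is lightly documented and not seen consistently across labs, so confirm it with low, middle and high densities in one session, using at least three independent cultures.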